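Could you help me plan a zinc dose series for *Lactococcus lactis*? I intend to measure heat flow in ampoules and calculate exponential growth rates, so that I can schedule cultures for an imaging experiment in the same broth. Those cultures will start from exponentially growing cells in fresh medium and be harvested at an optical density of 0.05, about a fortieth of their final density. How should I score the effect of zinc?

Use the initial growth rate. It can mislead when batches continue into later metabolism, as with uranyl's suppression of the second heat peak in one *L. lactis* strain. Your cells will be harvested while dilute and exponential, before any later phase or appreciable acidification.

Run replicated zinc doses and vehicle controls from one inoculum, and subtract cell-free blanks. Fit the logarithm of heat flow against time over the early exponential stretch. Express each slope relative to the control, note any lag, and schedule your harvests from those values.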